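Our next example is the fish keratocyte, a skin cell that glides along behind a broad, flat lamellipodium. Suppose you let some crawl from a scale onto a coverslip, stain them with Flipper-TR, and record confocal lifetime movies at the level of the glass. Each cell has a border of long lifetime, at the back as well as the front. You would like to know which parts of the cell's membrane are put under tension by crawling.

A quick edge-minus-centre calculation would exaggerate tension at the front and make the retreating rear look taut. Why? Membrane stuck to glass reads roughly 0.25 ns shorter than free membrane. At the outline, your slice also catches free membrane curving upward, which best explains a 1–2 µm border that needs no actin activity.

So look further in. Sort edges into advancing and retracting at ±0.2 µm/min, and plot lifetime inward for at least 10 µm. Protrusion shows up as a long, nearly straight decline. Retraction should give the border and then a low plateau.

Now freeze actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and profile cells of similar shape. Where that curve flattens, the border ends. Subtract it from the untreated curve, distance by distance, and compare slopes and lifetimes beyond the border. If you have no matched control, drop the outer 2 µm from your fits.

My figures come from mammalian cells, so measure the keratocyte's own offset by imaging its upper membrane about 3 µm higher.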